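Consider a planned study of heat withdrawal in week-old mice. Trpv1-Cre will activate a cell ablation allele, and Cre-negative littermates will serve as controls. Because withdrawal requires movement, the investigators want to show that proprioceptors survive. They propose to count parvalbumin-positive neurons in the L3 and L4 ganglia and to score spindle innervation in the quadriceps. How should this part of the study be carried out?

The customary control pairs lumbar counts with leg spindles, but both can look normal while proprioceptors are missing. Trpv1-Cre recombines in a subset of proprioceptors that express Trpv1 before birth. In the first postnatal week, these supply Ia, Ib and II endings to back muscles and contact the median motor column, with little or no input to the limb-supplying lateral column. The entire back subtype makes up only about a tenth of L3-L4 proprioceptors, and the quadriceps does not sample it.

Begin by mapping the lineage.

1. Cross the driver to Ai14, without the ablation allele, and collect pups at the age of the behavioral test.
2. Stain thoracic and lumbar ganglia for parvalbumin, and record the fraction of positive neurons carrying tdTomato.
3. Stain spinal cord for VGLUT1 and ChAT. Look for reporter-positive boutons on motor neurons in both the median and lateral columns.

If proprioceptors are labeled, the first approach to try is a direct comparison of ablated pups with littermates.

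4. Score sensory endings in matched regions of erector spinae.
5. Count VGLUT1 boutons per median column neuron at matched spinal levels. Count them regardless of reporter, so that both groups are measured alike.
6. Count parvalbumin neurons in the T6-T9 ganglia, where the back subtype predominates.
7. Retain the quadriceps and lumbar measurements, which address limb proprioceptors.

Score the tissue blind and treat each animal as one observation. Give the muscle and spinal cord results particular attention, because the ability of thoracic totals to reveal loss is unproven. Only about one proprioceptor in twenty expresses Trpv1 at embryonic day 15.5, although more may recombine over time. Labeling alone does not tell how many cells die or whether posture changes.

Report the limb and back findings separately, and withhold any general statement of sparing until the back muscle and median column have been examined.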